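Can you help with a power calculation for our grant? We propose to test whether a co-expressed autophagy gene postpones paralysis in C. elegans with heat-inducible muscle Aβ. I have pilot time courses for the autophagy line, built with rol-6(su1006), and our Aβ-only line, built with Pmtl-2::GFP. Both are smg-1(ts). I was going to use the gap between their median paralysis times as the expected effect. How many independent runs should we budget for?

That gap could leave you with too few runs. Rollers reach paralysis later than GFP-marked worms even when the Aβ construct is identical, so some or all of your expected benefit may be unrelated to autophagy. No standard offset will remove this bias.

Repeat the pilot at least three times against an Aβ-only Roller with the same smg-1 background. In each run, subtract its median paralysis time from the autophagy line's. Base a paired power calculation on the standard deviation of those differences and the smallest delay worth detecting.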